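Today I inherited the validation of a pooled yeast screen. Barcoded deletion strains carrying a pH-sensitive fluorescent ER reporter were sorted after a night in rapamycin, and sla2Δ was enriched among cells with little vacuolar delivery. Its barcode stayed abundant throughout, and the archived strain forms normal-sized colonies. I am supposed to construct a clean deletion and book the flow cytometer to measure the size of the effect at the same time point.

Those colonies look too healthy for such a severe actin-patch mutant. I suspect a suppressor, so my clean deletion will probably be sick and may die overnight. Gating out dead cells would leave unrepresentative survivors. I will compare archived, fresh and parental strains at 25 and 37 °C, and measure survival in rapamycin before booking. Unless fresh cells survive, I will use a degron, giving 250 µM auxin for 90 minutes, confirming depletion, then adding 200 ng/mL rapamycin. Depletion can kill overnight too, so I will image Atg11 colocalization with Atg40 at zero and three hours against vehicle and no-degron controls.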